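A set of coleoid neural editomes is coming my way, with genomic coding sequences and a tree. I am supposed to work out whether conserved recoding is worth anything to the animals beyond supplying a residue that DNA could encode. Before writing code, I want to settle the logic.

Restorative edits stay in. That an ancestor lived with G doesn't make today's editing a mere patch, and excluding them can undercount adaptation.

Published answers conflict over whether old recoding sites turn into G less readily than synonymous edited ones. I'll run that contrast myself, altering taxon sampling and the ancestral editing criterion independently.

Then I'll try a null in which editability is useless. Each lineage's ancestral editing must be inferred from other species, since fixation of G destroys the signal. Assuming weak sites favour A and stronger unwanted editing is purged at least as well, I can cap the strong recoding sites favouring A. The cap is the strong synonymous count times the nonsynonymous-to-synonymous ratio among weak sites. The remainder must favour G.

I'll multiply those groups by the nonsynonymous and synonymous background rates respectively, add them, and test the actual count by simulation. Constraint on surrounding sequence could mimic a benefit, so I need both close and remote backgrounds. Only a deficit that withstands every variation will go into my report as collective evidence for useful editability.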